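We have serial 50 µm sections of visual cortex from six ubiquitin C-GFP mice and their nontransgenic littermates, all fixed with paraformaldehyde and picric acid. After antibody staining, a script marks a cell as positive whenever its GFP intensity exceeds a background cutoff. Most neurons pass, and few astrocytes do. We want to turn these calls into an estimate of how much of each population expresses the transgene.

Model a cell's intensity as I = kaG + B. Here G is the GFP in the measured volume, a is the fraction accessible to antibody, k is detection gain and B is background. A cell passes cutoff T only when

G > (T − B)/(ka).

If fixation lowers a, the GFP required to pass rises. A neuronal soma with plenty to spare still passes, while a thin astrocyte may fail. Bright neurons therefore cannot validate astrocyte calls. Neither can negative tissue, where G = 0 and a has no effect.

Because one stain measures only the product aG, it cannot separate low expression from poor access. We must try to raise a while holding G and k steady. Adjacent sections supply similar G, identical processing fixes k, and heat retrieval is the means of changing a. The procedure follows.

1. Allocate neighboring sections from every mouse, littermates included, to heated and unheated groups.
2. After washing, give the heated group **15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine**. Allow cooling, and rinse with 0.1 M phosphate buffer.
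3. Block both groups in phosphate buffer, 0.4% Triton X-100 and 10% horse serum (12 hours, 4°C).
4. In that solution, apply rabbit anti-GFP and a non-rabbit marker antibody, beginning at 1:1,000 (12 hours, 4°C). Use NeuN or GFAP, adding S100β or SOX9 to capture cortical astrocytes lacking GFAP.
5. Wash, add fluorescent secondaries (1:1,000, overnight, 4°C), rewash and mount.
6. Image the antibody label at fixed, sensitive settings, since native fluorescence may fade. Heat can shift B, so obtain T from correspondingly treated littermates.
7. Compute F = double-positive cells / all marker-positive cells for each region and type. Verify intact morphology and markers, which protect the denominator.

If F rises with heating and littermates remain blank, base the estimate on heated sections. Otherwise, omit heating. This model is plausible but untested, and the sparse evidence gives no size for the undercount, so only your paired values can supply it.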